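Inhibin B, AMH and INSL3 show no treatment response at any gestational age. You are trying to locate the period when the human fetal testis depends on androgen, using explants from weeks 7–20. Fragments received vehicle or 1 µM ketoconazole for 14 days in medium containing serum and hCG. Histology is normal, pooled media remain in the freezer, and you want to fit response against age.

**Likely cause.** The explants may never have lacked androgen. Added hCG can mask ketoconazole's effect, plausibly by driving synthesis through incompletely blocked enzymes. An age curve would then say nothing about androgen dependence.

**Diagnosis.** Measure testosterone and androstenedione in the stored pools by LC-MS/MS. Compute percentage suppression as 100 × (1 − treated/matched vehicle mean), pairing by fetus within each age band.

**Remedy.** If suppression is missing, repeat the cultures without hCG or LH in the shared medium. Confine hCG, at 1 IU/mL, to its own stimulation control. Renew the medium every 48 hours and pool all 14 days per fragment, which yields enough testosterone even from older explants. Confirm suppression in each band before fitting anything.

**Limits.** Testosterone should fall by around 70% in the youngest tissue, but only about half as much after week 12. An apparent early window could therefore partly reflect deeper deficiency. Not every laboratory sees hCG interference, so test both media side by side, each with vehicle and drug.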